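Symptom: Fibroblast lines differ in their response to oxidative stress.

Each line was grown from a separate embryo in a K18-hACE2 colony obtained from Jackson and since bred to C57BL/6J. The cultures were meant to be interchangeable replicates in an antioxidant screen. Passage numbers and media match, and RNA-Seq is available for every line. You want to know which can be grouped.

Check Nnt in each line before grouping. These mice have SJL/J founders, and neither Jackson provenance nor backcrossing guarantees the C57BL/6J deletion. Gene totals miss the distinction because deleted alleles are still transcribed. Instead, count raw reads with exact 31-base matches to exon 2 (retained) and exon 9 (deleted). Good support for both predicts full-length NNT. Accept absent exon 9 as homozygous deletion only if a heterozygote would give well above five matches, and otherwise use PCR. Group by genotype, remembering that other background genes could also explain the differing responses.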